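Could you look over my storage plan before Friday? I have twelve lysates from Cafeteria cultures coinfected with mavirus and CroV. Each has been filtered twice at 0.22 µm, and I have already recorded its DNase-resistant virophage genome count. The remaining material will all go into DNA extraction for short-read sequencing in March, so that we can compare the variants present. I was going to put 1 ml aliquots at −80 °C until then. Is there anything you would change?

Go ahead and freeze them. Storage becomes a concern when mavirus must infect again, because free particles reportedly lose infectivity on freezing, although the evidence is thin. For a living stock, you would let it integrate into a host without inducible virophages, freeze cloned carriers, and later induce them with CroV. Your aliquots are going into DNA extraction, and DNA keeps well at −80 °C whether or not the particles remain infectious. Label the tubes, keep a spare from each lysate, and thaw each only once, just before extraction.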